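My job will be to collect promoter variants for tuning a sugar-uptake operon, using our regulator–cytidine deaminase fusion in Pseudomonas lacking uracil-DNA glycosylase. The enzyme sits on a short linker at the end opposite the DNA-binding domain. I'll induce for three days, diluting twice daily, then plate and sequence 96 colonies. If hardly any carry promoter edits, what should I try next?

The usual suspect would be a deaminase obstructing DNA binding, but ours is already at the recommended end.

What catches my attention is that variants must hold their own in a shared flask until plating. Lineages bearing a cost get diluted away, however permanent their changes. Integrated viral copies become scarcer in dividing primary T cells, probably because cells expressing them multiply less than their neighbours.

My variants could likewise be made early and then crowded out. Even a harmless promoter change would suffer if its cell had damaging edits elsewhere. I'd read the poor yield as insufficient exposure, extend the run, and perhaps lose more.

In this system, the edited share can rise for about a day and then fall, even with inducer present and modest dilutions. Selection is the probable reason, though unproven. My next step would therefore be to locate our peak. I'll induce a fresh culture at an OD600 of about 1.0 and dilute fivefold into inducer every 12 hours. At 12, 24, 36 and 48 hours, I'll freeze glycerol stocks and Sanger-sequence the promoter in bulk. Then I'll plate the most edited stock without inducer and pick from that.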